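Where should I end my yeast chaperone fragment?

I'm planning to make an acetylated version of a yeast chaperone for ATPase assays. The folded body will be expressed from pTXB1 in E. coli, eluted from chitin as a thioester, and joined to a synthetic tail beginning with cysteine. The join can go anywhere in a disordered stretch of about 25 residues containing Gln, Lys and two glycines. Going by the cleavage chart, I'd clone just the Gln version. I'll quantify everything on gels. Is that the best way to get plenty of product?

Clone several versions, including the glycines. Your vector uses the Mxe GyrA intein, and in long, flexible linkers its Gln, Lys and Arg junctions often lose about half of the fusion inside the cells at 25–37 °C, though some lose little. That material has no chitin tag and never becomes your thioester. Gly, which the chart discourages, releases well with thiol and can give tens of milligrams per liter.

This is established in one large multidomain protein, and different labs get different results, so try it on your chaperone at small scale:

1. Pick several end points across the stretch. This matters most, because moving the junction can take losses from about half to a tenth. If you introduce a Gly, make the native version at that position too.
2. Express for 6 hours at 25 °C. Run whole-cell samples on a gel and compare intact fusion with the cleaved pieces.
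3. If a fusion is splitting early, move the site or try 18 °C. Cooling appears to lower expression as well as cleavage, so judge by intact fusion per liter.
4. Bind to chitin without thiols. Cleave with 200 mM MESNA in 500 mM HEPES, pH 7.4, for over 12 hours at room temperature.
5. Run some beads on a gel. If much fusion remains uncleaved, try another residue.
6. Ligate in the same buffer, matching concentrations across candidates. For protein fragments, 0.6–1.5 mM thioester with 0.2–0.3 mM partner works; check it with your peptide.
7. Assay each product's ATPase activity, using an unacetylated tail so that you can compare it fairly with wild type.

Don't count on Gly to repair a leaky position. Junctions ending in the same residue can differ about fourfold, so the neighboring sequence may be what counts. Scale up the construct that delivers the most active, ligated chaperone per liter.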